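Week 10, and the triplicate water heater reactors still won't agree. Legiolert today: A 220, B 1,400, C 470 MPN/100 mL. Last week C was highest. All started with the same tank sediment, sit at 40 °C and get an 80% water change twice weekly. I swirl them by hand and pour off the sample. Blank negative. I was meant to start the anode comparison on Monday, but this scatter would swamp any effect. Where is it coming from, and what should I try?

My best bet is the swirl and pour. Much of the Legionella lives in sediment and biofilm, so each pour catches a different amount. The changing rank order also suggests noise more than lasting differences between reactors.

At the next water change, take three separate samples from each reactor and run duplicate trays from each, then compare log counts.

- If samples from one reactor disagree, it's the sampling. Use a timed mix and settle, say 30 seconds on a shaker and five minutes standing, then pipette from a fixed depth.
- If duplicate trays disagree, it's clumping or counting error. Twofold gaps are ordinary with few positive wells, so shake samples hard before splitting and dilute to reach the middle of the tray's range.
- If only the reactors disagree, check their actual temperatures and sediment losses, and always sample at the same interval after a change. Pool and redistribute their water and loose sediment over two or three changes.

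I'd delay the anodes two weeks to do this and collect three or four baseline samples per reactor. Your spread, about 0.4 log standard deviation, isn't unusual, and some will remain, so analyze each reactor's change from its own baseline. If these three are all you have, use the pooling to seed more, aiming for at least three per anode type, and let them stabilize first. During the baseline and comparison, check a few random positive wells per tray by L. pneumophila PCR, since other bacteria can turn wells brown and may inflate one reactor's counts.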